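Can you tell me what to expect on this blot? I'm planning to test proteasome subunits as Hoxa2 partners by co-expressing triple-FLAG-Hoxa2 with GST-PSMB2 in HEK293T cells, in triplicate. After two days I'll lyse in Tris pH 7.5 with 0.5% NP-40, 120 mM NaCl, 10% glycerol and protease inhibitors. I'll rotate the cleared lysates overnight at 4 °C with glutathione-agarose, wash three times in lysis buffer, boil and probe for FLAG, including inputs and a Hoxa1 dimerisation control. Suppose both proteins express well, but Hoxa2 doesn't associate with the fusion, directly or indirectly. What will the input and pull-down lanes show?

With no association, FLAG-Hoxa2 could reach your pull-down lane only through carryover or by sticking to the beads. Homeodomain proteins are basic, and an overexpressed one can adsorb or aggregate overnight. However, clearing the lysate and washing three times in 0.5% NP-40 with 120 mM NaCl usually leaves only a trace, far short of a convincing interaction band.

The comparison lanes need a little care. Input represents only a fraction of the lysate, whereas the beads sample most of it, so a long exposure can exaggerate that trace. Your Hoxa1 control shows that capture and detection work, but it uses a different bait and doesn't measure background. FLAG-Hoxa2 with GST alone, at a similar input level, would do that.

Expect a strong FLAG-Hoxa2 band in the inputs, at roughly 45–50 kDa, and an empty or nearly empty GST-PSMB2 pull-down lane in all three replicates. The Hoxa1 dimerisation control should show FLAG signal in both input and pull-down. GST-PSMB2 will be on the beads but invisible to anti-FLAG, so reprobe for GST to confirm that it was captured.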